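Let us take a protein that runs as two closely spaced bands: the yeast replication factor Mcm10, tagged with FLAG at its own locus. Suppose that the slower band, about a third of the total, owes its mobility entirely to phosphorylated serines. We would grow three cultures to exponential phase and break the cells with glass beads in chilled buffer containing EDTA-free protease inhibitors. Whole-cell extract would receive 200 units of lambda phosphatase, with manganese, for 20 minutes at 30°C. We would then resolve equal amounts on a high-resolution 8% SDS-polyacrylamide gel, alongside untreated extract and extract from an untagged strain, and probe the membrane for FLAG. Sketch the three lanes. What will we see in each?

Let's start with what the enzyme does. Lambda phosphatase removes phosphate from serines, it has the manganese it needs, and we have added no EDTA to take that away. Two hundred units for 20 minutes at 30°C is a reasonable dose for a small aliquot of extract. Since phosphate is the only reason the upper band lags, those molecules should join the lower band.

Could we lose the upper band through proteolysis instead? We are warming a crude yeast extract, so some is possible. But to mimic dephosphorylation, a protease would have to remove nearly all of the upper form while sparing the lower, or trim it to just the same mobility while leaving FLAG attached. With protease inhibitors present, that is unlikely. Ordinary degradation would weaken both bands and perhaps give smaller fragments, whereas conversion preserves the total signal. An aliquot incubated with the enzyme plus phosphatase inhibitors would confirm the distinction.

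We might also wonder whether the yeast's own phosphatases will erase the doublet in our untreated sample, since the buffer has nothing to inhibit them. They would need to strip most of the shifted protein in the cold. If we work promptly and put that aliquot into hot SDS sample buffer, we should see some weakening at most.

So we draw the untreated lane with a close doublet at around 70 kDa, roughly one third in the upper band and two thirds in the lower. In the phosphatase lane we draw a single band at the lower position, about one and a half times as intense as the original lower band. In the untagged lane we draw neither band, only whatever faint antibody background all three lanes share. All three cultures should give that pattern.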